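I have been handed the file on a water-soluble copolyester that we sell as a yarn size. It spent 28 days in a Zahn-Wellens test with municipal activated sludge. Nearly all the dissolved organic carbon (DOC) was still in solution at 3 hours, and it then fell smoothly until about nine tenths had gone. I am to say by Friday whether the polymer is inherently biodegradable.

DOC falls whether carbon is respired or merely sticks to sludge and glass. The 3-hour sample clears only the intact polyester, and fragments released later could sorb slowly enough to draw this same curve. On Friday I can report removal, adding that biodegradation was not distinguished from sorption and may be substantially lower.

To settle it, I need oxygen uptake and initial and final DOC from the same sealed bottles. I will use washed sludge at 300 mg/L, 100 mg/L test carbon, CO₂ traps and ample headspace, alongside blanks, a reference and toxicity controls. Replicates will run for 28 days in darkness at 22 °C.

Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose. Oxygen trailing DOC by 10–20 points is normal, since some carbon becomes biomass. A much wider gap, with oxygen below 60%, suggests removal without mineralization, and I would then test the monomers. This adaptation is not standardized, and evidence for the overestimate is too thin to supply a correction factor.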